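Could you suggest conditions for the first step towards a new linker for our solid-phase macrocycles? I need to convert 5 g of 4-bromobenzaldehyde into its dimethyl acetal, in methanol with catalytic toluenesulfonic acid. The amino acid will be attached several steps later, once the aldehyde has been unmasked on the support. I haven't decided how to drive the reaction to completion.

Acid often raises fears for other functional groups, but your only one is an aryl bromide, which will survive.

You do need to remove water from an equilibrium, and a chemical scavenger can cause trouble if it also diverts a starting material. When amino acids are loaded onto indole aldehyde resin in acetic acid/methanol, trimethyl orthoformate performs much worse than sieves, possibly because it consumes amine or turns aldehyde into acetal.

Your flask, however, contains no amine, and the acetal is exactly what you want. Use the standard method: add about three equivalents of trimethyl orthoformate, stir until the aldehyde is gone, and neutralise the acid with bicarbonate before extracting.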